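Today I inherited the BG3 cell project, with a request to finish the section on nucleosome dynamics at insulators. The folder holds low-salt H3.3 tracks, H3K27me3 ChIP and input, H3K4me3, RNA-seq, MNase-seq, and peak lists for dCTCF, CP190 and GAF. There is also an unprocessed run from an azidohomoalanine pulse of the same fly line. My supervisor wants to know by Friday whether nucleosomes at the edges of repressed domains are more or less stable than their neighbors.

Ordinarily I would pile up H3.3 at the edges and equate more signal with less stability, but that can give the wrong sign here. At dCTCF-bound edges, low-salt H3.3 peaks where new histones arrive more slowly than in the surrounding chromatin. Long-lived nucleosomes that favor H3.3 might explain this, though the idea is untested. The azidohomoalanine run labels new histones directly, so I will process it first and let it decide.

Next I need exact edges, or a narrow dip will smear away. I will count input-normalized H3K27me3 in 200 bp bins and score T = (L − R)/√min(L, R), keeping the two flank means, L and R, above zero. Candidates come from 4 kb flanks, with a cutoff set by resampling bins at random. Within each, the largest |T(4 kb) × T(600 bp)| marks the edge.

I will flip the edges to face one way and confirm that H3K4me3 and RNA are higher on the open side. Then I will sort them by the proteins within 1 kb, so that opposing classes cannot cancel. Each protein's sites away from edges get their own panel.

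Every panel needs H3.3, pulse label and MNase density. I expect the H3.3 summit about 200–600 bp into open chromatin, and I will ask whether the label there is above or below its flanks. Both should climb at GAF sites, and if they do not, I will troubleshoot before interpreting anything. I will also check any dip against occupancy, since these positions have fewer nucleosomes to label.

Greater stability at dCTCF edges is likely, but the support comes from averaged profiles in a single line, so I will not promise a magnitude. If the pulse run is unusable, Friday's draft will report H3.3 enrichment and add that existing labeling points to slower exchange at dCTCF edges.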